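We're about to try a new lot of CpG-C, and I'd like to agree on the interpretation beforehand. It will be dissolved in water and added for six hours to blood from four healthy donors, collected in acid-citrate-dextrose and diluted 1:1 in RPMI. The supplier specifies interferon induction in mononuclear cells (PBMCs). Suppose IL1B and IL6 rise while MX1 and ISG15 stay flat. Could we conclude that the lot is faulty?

Notice that the specification and your test use different materials. When the surroundings change, a sound reagent can give a different response, so a mismatch can't be pinned on the vial. Here, judging blood by a PBMC standard could make you discard good CpG-C.

Your pattern can arise in six-hour citrated blood with either CpG-C or ORN-8L: these oligonucleotides can induce largely IL-1/NF-κB genes, while the small molecules R837 and R848 induce interferon signatures. Not every lab sees this, and its cause is unproven.

So check by titrating the lot in blood and PBMCs from the same donors, adding R848 and IFN-α controls to the blood. If those work and CpG-C induces interferon only in PBMCs, suspect the matrix. Exclude endotoxin before attributing the inflammation to CpG-C itself.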